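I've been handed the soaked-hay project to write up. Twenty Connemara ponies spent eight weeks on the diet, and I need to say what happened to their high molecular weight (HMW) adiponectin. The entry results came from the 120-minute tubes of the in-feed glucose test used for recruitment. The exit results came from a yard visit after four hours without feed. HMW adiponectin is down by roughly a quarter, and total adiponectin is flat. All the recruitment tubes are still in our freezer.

Most people would run a paired test and announce a decline. But my entry values follow a glucose meal, which can readily raise HMW adiponectin by nearly half while leaving the total looking unchanged. Simply sampling at rest next time could produce this whole drop. I can't scale the entry values down, because ponies vary too much in their response. I'll assay the zero-minute recruitment tubes, confirm that feed withdrawal matched, and compare those with the exit results. If the tubes are unusable, I'll write that diet and sampling time are confounded.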